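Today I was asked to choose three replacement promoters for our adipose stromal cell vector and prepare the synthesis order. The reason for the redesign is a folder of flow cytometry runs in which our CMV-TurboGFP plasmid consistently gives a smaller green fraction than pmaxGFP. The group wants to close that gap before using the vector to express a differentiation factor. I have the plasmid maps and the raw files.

The two plasmids carry different GFPs. TurboGFP, although closely related to the control's aggregating protein, tends to give dimmer cells, and dim cells get counted as negative. Our promoter may be fine. Before ordering, I will move our TurboGFP insert, with its translation start context, into the pmax backbone. Then I will transfect all three plasmids at equimolar doses on several days, comparing percentage and intensity within each day. If the TurboGFP plasmids match, the insert explains the gap. Only if ours still trails will I order promoter and intron variants.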